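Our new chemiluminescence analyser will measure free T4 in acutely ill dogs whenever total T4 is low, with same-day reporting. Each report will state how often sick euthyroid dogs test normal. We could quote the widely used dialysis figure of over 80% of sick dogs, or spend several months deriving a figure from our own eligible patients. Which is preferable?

Only patients flagged by an earlier screen will reach this instrument. A second test faces harder cases than the general intake, so its overall record tends to oversell it.

The quoted rate benefits from dogs with normal total T4, which your analyser will never see. Clinicians could therefore put too much trust in a low result. Even by dialysis, normal results in sick euthyroid dogs with low total T4 may run from 41% to 97%. Experience is inconsistent across laboratories, the reason is unknown, and chemiluminescence needs its own check.

Take the second route. Use one admission sample per dog with low total T4, and confirm euthyroidism by retesting after recovery, two to four weeks after discharge. Report the proportion of confirmed dogs that were normal at admission, with an exact binomial interval. Meanwhile, print on each report that low free T4 during illness does not establish hypothyroidism.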